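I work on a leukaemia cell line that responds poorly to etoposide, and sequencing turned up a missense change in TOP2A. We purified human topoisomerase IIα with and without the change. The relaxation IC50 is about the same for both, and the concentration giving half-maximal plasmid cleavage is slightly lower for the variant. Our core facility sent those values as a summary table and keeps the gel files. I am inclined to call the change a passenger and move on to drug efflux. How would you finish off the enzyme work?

Ask the facility for the gels before you dismiss this change. Etoposide harms cells by stabilising cleavage complexes, and your table does not say how many are formed. The half-maximal concentration, CC50, is defined against each protein's own plateau. A variant that yields only a trickle of breaks can therefore have a lower CC50 than wild type, while its catalysis is inhibited as usual. At present you can report retained potency, with sensitivity undetermined.

1. Check the run records for equal enzyme and plasmid concentrations, comparable relaxation without etoposide, and doses high enough to reach saturation. Repeat the assay if these are lacking, since partly dead protein also cleaves poorly.
2. Have the bands reported as percentages of input DNA, never as percentages of each curve's top. Use linear plasmid for double-stranded breaks. Etoposide also produces many single-stranded breaks, so analyse nicked plasmid separately.
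3. For each product, fit cleavage = baseline + A × c^h / (CC50^h + c^h), with c the etoposide concentration and h the Hill slope. Anchor the baseline to each protein's solvent-only lanes, so that A represents only the cleavage added by drug.
4. Work out A(variant)/A(wild type) and its uncertainty across independent runs. This is the decisive number you are missing. If the variant barely rises above background, its CC50 is too unreliable to interpret.
5. If the ratio is near one and potency is preserved, call the enzyme sensitive and turn to efflux. If the plateau is markedly reduced, or the refitted CC50 is markedly higher, the change remains a candidate cause of resistance. There is no validated threshold, so call a smaller reduction a partial response.

The ambiguity in CC50 is mathematical and applies to any species, but the supporting examples are a few bacterial enzymes, and they do not tell us how often human variants behave this way. Test your conclusion in cells that differ only at this site, remembering that sensitive topoisomerase IIβ could mask part of the effect.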